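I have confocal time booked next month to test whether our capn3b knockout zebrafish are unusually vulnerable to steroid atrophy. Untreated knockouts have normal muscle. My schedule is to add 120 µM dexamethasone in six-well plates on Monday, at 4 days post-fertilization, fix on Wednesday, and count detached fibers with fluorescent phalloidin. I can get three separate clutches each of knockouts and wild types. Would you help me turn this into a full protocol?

Add an hour at 39 °C on Wednesday, with the larvae awake, immediately before you anesthetize and fix them. Without it, both genotypes may look undamaged even though the drug has worked. The likely reason is that larvae move too little to tear weakened fibers, and heat gets them swimming.

Use a spare clutch to calibrate, since these settings are not widely validated. Aim for mild detachment in treated wild types while vehicle fish stay almost intact. Deaths or heavy damage everywhere call for a shorter exposure. If you see no detachment, verify fbxo32 and trim63a induction in unheated siblings before making the challenge harsher.

On Monday, divide each genotype between dexamethasone and vehicle, and assign half of each to heating. Allow at least 20 larvae per group across your three independent runs. Keep them at 28.5 °C beforehand, because earlier warming can protect fibers.

On Wednesday, confirm 39 °C with a probe in the medium, and give every heated well the same volume and time. Unheated plates stay at 28.5 °C. Keep tricaine out of the wells, as it would stop the swimming you need. Film the plates to check that knockouts are as active as wild types, since inactivity could pass for protection. After the hour, log deaths, anesthetize with 0.2 mg/mL tricaine, and transfer promptly to 4% paraformaldehyde at 4 °C for 18 hours or longer.

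After staining, have someone conceal the labels. Count detached fibers in each larva, recognizing them as curled stumps pulled back from somite boundaries. Compare the numbers of larvae with 0, 1–6, and at least 7 by chi-square, switching to an exact test if counts are sparse.

Tearing in heated knockouts given only vehicle indicates drug-independent weakness. Because heat also acts directly on proteins, call your endpoint susceptibility to detachment under heat challenge.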